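How can a reading fall while the thing being measured rises? Bacteria multiplying in a dark liquor from treated wood may remove some of its colour, probably by breaking components down. The photometer sums colour and turbidity, so real growth can register as no change, or even a decline.

Something similar happens when fluorescence is used to follow crosslinking of silk mixed with tissue matrix. Adding peroxidase and peroxide dims the matrix's native glow, possibly by oxidizing it. The reaction is underestimated, and a peroxide-free control misses the loss.

Each sample contributes to the very channel reserved for the target, and the instrument cannot tell whose contribution it is recording.

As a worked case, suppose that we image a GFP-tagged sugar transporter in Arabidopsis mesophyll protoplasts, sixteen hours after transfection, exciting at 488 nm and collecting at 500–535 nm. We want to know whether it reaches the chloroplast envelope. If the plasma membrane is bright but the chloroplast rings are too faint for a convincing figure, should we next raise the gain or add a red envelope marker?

The chloroplasts are this sample's counterpart of liquor and matrix. Their contribution adds signal instead of fading, however, and could make a plasma membrane protein look dual-targeted. More gain amplifies both sources, while a marker shows only where the envelope lies.

At these settings, chloroplast autofluorescence can itself appear as a green ring, however distant chlorophyll's emission peak seems. The next experiment should therefore identify the light. Measure lifetimes at the ring, inside the chloroplast and at the plasma membrane, whose GFP should give roughly 2–3 ns. Also scan wavelengths for the best ratio of GFP to background, starting near 482 nm excitation and 525–542 nm detection. If the ring vanishes while the plasma membrane stays bright, or lacks GFP's lifetime, treat it as autofluorescence. Add the marker only if it passes.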